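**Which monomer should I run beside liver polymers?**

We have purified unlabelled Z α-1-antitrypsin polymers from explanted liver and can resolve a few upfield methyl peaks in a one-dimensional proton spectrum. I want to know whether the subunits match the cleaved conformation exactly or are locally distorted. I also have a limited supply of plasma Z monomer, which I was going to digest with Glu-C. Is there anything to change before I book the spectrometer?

**Best answer:** Switch to chymotrypsin, even though much of your monomer will end up covalently bound to it. It cuts P1–P1′, whereas Glu-C cuts P5–P4 and leaves sheet A with a strand missing four residues. Methyls around the bottom of the sheet then move by as much as 0.3 ppm or so, imitating the distortion you are looking for.

After a trial digest, combine bovine chymotrypsin with a 1.5-fold molar amount of antitrypsin and leave it overnight at 37 °C. Stop it with inhibitors covering serine proteases. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0, keeping fractions that show only free cleaved protein by SDS-PAGE. Mass spectrometry can verify the bond cut.

Your variant already matches, but match glycosylation too, as plasma and liver glycans differ. Use identical buffer and temperature, then inspect valines 145, 173, 311 and 321.

The evidence for liver polymers rests on few peaks. If you can spare material, run both digests yourself. A mismatch confined to the Glu-C reference comes from its shorter strand.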